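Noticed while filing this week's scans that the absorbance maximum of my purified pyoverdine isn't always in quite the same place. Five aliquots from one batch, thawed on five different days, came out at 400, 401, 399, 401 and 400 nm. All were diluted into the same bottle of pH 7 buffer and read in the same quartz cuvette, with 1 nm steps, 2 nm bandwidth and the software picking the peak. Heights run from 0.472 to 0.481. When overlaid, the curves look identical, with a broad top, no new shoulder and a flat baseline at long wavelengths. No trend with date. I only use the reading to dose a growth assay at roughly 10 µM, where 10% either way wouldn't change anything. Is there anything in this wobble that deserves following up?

No, this is normal scatter. On a broad, nearly flat peak, a tiny amount of noise decides which point the software calls the maximum, so 400 ± 1 nm is as good as you can expect with 1 nm steps. Your heights span only about 2%, which fits ordinary pipetting variation and is well inside your 10% tolerance. The matching curves and lack of a trend also suggest that the aliquots are keeping well.

Read at a fixed 400 nm, keep using the same buffer and extinction coefficient, since the spectrum depends on pH, and carry on dosing as you are.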